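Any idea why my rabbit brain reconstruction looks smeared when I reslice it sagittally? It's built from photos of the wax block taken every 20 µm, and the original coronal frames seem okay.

My best bet is that you're seeing buried tissue through the wax. Paraffin is translucent, so each photo includes structures below the cut, sometimes hundreds of microns down. A coronal frame still looks fine, but each feature appears in many successive frames and smears along the cutting axis when resliced.

To check, find where a structure first reaches the surface and step backward through the photos. If it is visible well before the knife gets there, that's show-through. In the sagittal view, it fades in gradually and disappears abruptly once cut away.

If the edges are jagged instead, suspect movement between frames. Play the stack as a movie and watch a block corner. If it jumps, align by translation using the block edges or cassette, since aligning on the brain can straighten real curves. If the whole brain looks stretched or squashed, check that the voxel depth is 20 µm and the pixel size is right. Stripes of varying brightness point to exposure or lighting changes, which you can normalize against blank wax.

For show-through in the existing stack, try subtracting a fraction of the next, deeper frame from each aligned image, lightly blurring that deeper frame first. Use linear intensities and floating point, start around 0.5, and raise the fraction until the tails fade without producing halos. This adds noise and is only a partial correction. If it isn't enough, outline the sharp surface tissue every fifth to tenth frame and interpolate, or register any saved sections to their photos for internal detail.

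For the next brain, put a diffuse panel and the camera on opposite sides, each about 56° from perpendicular to the face, and turn a polarizer for the brightest reflection. That records mostly the surface, but exact alignment tends to give faint anatomy under knife marks, so move just the panel a few degrees off. Too far brings the show-through back, so find the best offset on a spare block, and keep sections for staining. Photograph a grid on the face so you can correct the perspective.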